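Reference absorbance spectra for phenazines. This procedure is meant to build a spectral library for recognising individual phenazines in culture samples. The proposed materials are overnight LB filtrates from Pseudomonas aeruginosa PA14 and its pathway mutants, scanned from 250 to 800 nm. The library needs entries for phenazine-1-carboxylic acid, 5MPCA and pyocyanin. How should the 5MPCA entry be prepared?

A filtrate's spectrum is the sum of everything in it that absorbs light, whatever the strain's genotype predicts. PhzS turns 5MPCA into pyocyanin, yet in one or more P. aeruginosa strains, phzS mutants accumulate very little 5MPCA in overnight LB supernatant. Scanning such a filtrate would put the wrong spectrum in the library.

1. Obtain E. coli constitutively expressing phzA-G, phzM and phzS frameshifted at nucleotide T998. This is the default source because its filtrate contains 5MPCA. Keep that allele, as leaving phzS out has not been shown to work equally well.

2. Grow it overnight in LB at 30 °C with plasmid selection, then filter it. Treat an empty-vector strain identically, so that the blank includes spent medium and carried-over antibiotic.

3. If the PA14 phzS mutant is still a candidate, grow it alongside its parent and a phzM mutant. Filter early and overnight samples, since one time point could miss a temporary build-up.

4. Examine every filtrate by LC-MS at m/z 239.0815. This is the decisive step, because laboratories have not all obtained the same results. A red tint is only a rough guide.

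5. Accept the phzS mutant only if it gives substantial 5MPCA, and use phzM mutant filtrate to account for other secreted products. Otherwise, take the E. coli filtrate once the ion is confirmed in it.

6. Scan the chosen filtrate and its control at the same dilution and pH. Omit the dithiothreitol used in inhibition assays, because it probably reduces 5MPCA and so could alter the spectrum.

7. Calculate no extinction coefficient, because the material is a crude mixture of unknown 5MPCA concentration. Other phenazines may remain after blank subtraction.

8. File the spectrum as "crude filtrate containing 5MPCA" with its LC-MS trace. For a single-compound entry, record the diode-array spectrum of the separated, mass-confirmed peak.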